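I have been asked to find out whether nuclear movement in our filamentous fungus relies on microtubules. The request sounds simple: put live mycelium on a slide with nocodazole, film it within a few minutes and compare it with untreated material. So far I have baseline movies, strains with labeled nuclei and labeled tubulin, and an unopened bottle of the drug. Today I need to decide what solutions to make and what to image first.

I should titrate into the hundreds of micromolar on the tubulin strain first. If I borrowed yeast's 50 µM, nuclei might ride on surviving bundles and fool me. In Podospora, even 175 µM leaves some, and instant removal needs around 350 µM.

I will make 33 mM stock, keeping DMSO near 1.1% at the top dose and matching it in controls. I will try 30, 60, 120, 175 and 350 µM with my real cells and timing, keeping the lowest that clears bundles. Experience elsewhere is mixed, so I must confirm this here.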